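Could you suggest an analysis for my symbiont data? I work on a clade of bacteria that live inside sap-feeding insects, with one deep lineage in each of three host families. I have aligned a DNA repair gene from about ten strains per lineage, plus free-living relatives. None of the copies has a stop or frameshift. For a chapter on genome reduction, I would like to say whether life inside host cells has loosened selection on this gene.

The standard move would be a single RELAX run of symbionts against free-living bacteria, but its answer can point the wrong way for some of your strains. It estimates one exponent, K, relating test dN/dS to reference dN/dS. A lineage under tighter selection can lift K significantly above 1 even though its neighbour is relaxed, with K below 1. Intact reading frames offer no protection, since relaxation can come before loss.

Here is what I would do.

1. Fix your three deep lineages as the groups before seeing any output. Avoid finer divisions that leave only a few short branches.
2. Run all symbionts together for a preliminary view.
3. Most importantly, give each lineage its own run, internal branches included. Always name the free-living branches as reference, so that the unlabelled symbionts stay out of it.
4. Adjust the p-values for multiple testing and set the K values side by side.

Matching directions justify one statement in your chapter. Opposing directions call for separate statements, plus a combined run omitting the suspected driver. Describe any nonsignificant lineage as undecided.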